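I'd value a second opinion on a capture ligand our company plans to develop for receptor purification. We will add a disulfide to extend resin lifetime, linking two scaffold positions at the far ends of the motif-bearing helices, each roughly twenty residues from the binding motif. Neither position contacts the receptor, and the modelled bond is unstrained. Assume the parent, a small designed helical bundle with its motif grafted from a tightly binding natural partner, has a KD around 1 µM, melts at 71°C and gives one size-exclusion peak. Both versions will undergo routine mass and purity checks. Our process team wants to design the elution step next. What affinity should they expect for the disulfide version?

The obvious expectation is an unchanged KD, since the new bond is remote and touches nothing on the receptor. Direct interference is indeed unlikely, and the unstrained model argues against distortion. Mispairing is a small concern with a single cysteine pair, and covalent dimers should appear in nonreducing mass and purity checks. A melting point of 71°C also means that almost all the parent is folded at working temperature, so suppressing global unfolding would add little affinity.

The harder question is whether the parent holds its motif in the binding geometry. That motif binds tightly in its natural setting, yet manages only 1 µM here. Missing peripheral contacts could explain the gap, but so could helices that splay, slide or repack. Neither a high melting point nor a single size-exclusion peak excludes this, because a bundle can remain helical and compact while exchanging between packing arrangements.

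Twenty residues of helix span about 3 nm, and a helix is stiff enough to transmit a constraint over that distance. Tying the far ends together can therefore fix the relative position of the motif-bearing surfaces. If the modelled arrangement is the one that binds, the disulfide removes some of the energetic cost of reaching it. Recovering only 1.4 kcal/mol would improve affinity tenfold. The two versions could thus differ in how well the site is organised, despite identical contact residues, and routine quality checks would not reveal it.

The team should provisionally expect tighter binding, with roughly 100 nM as a planning figure and tens of nanomolar possible. Confidence in the direction is moderate and in the magnitude low, since an already rigid parent would stay near 1 µM. Measure affinity and dissociation rate for the oxidised variant beside the parent before fixing the elution step, because conditions designed for a micromolar ligand could leave receptor on the column.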